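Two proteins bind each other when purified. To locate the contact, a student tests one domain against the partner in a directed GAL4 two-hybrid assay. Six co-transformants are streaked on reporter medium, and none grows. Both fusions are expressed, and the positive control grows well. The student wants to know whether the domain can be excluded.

**What would excluding it get wrong?** It would treat an inconclusive result as negative. Real interactions can activate reporters in only 5–20% of colonies, and at 5%, six colonies all fail 74% of the time.

**What should the student do?** The student should patch 50–100 colonies individually, never pooled, and compare the responding fraction with equally sampled empty-vector controls.

**Must most colonies respond?** No, an excess over background that recurs in another transformation counts. How commonly fractions run this low is unknown, so the student should also measure the full-length pair's fraction.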